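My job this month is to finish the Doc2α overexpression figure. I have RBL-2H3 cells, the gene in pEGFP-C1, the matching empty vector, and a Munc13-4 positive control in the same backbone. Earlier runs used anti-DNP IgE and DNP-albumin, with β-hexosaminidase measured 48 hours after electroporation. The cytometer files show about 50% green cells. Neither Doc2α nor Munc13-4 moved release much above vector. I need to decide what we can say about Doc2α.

I cannot call Doc2α inactive while even Munc13-4 looks flat. Half of each well is secreting without any construct, which shrinks whatever enhancement exists. Fortunately, this backbone confers G418 resistance, and just one day's treatment can push positives toward 90%. I will scale up twofold, let all three transfections recover until hour 24, and keep them in 0.6 mg/ml G418 until hour 48. Then I will rinse, equalize viable counts, sensitize and stimulate. This timing is not widely validated, so I want cytometry confirming enrichment and a convincing Munc13-4 response before interpreting Doc2α.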